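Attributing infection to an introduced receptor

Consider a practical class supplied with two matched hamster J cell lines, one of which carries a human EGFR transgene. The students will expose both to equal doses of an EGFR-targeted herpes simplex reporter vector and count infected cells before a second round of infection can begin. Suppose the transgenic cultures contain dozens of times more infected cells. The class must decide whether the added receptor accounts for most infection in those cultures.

The direct comparison answers this question. Parental cells show how much infection occurs without the human receptor, and the excess in the matched line is what adding it contributes.

Calculate the infected fraction in replicate cultures of each line, using a dose low enough that most cells remain uninfected. If E is the mean for engineered cells and P is the mean for parental cells, the share attributable to the added receptor is approximately (E − P)/E. When E is dozens of times P, that share exceeds nine-tenths.

Parental cells become misleading when their signal is described as nonspecific. An EGFR-targeted herpes simplex virus replicates weakly in ordinary J cells, probably by way of hamster EGFR, and cetuximab brings that yield down to background. A claim about nonspecific entry therefore requires blocker and isotype controls in both lines.

The class, however, is asking only what the transgene contributes. Whatever route operates in the parental cells properly belongs in that baseline. The students should use the two-line comparison and conclude that human EGFR drives most of the infection.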